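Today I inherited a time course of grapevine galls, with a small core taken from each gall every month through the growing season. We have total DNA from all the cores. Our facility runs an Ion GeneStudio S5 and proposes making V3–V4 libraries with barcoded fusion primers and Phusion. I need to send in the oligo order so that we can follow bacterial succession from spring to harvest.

Phusion proofreads, and these cores are full of plastid DNA. A reverse primer mismatching chloroplast at its final 3′ base can almost silence that template without blockers, but I expect Phusion to excise the mismatch, whatever sequencer follows. I'll order a phosphorothioate linkage between the last two bases, or switch to non-proofreading Taq. Findings differ between labs, including one unexplained gall exception, so I'll pilot against standard primers. Only after chloroplast collapses will I pencil in 30–90% bacterial reads, with mitochondria making up most of the balance.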